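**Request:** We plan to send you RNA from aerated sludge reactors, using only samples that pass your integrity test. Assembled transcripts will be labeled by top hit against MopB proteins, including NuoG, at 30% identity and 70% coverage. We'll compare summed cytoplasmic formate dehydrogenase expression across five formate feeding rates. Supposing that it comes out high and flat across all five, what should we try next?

**Reply:** Degraded RNA is most people's first thought, but your integrity screen covers that.

I would look at what goes into the sum. When a category is filled by general resemblance, it can collect relatives missing the one residue needed for catalysis, and their signal can bury the enzyme's. In genome searches, the complex I subunit NuoG lands among formate dehydrogenases in this way. I'd suspect the same of your transcripts, where steady NuoG expression could hide a real response to formate.

Top-hit labeling doesn't exclude NuoG merely because it is a reference, so check the ligand in every assigned transcript, whichever way the curve comes out. Translate with selenocysteine preserved, align with characterized enzymes and NuoG, and use a solved structure to find the metal-binding position. Sum again using only transcripts with cysteine or selenocysteine there, listing unresolved fragments separately. If NuoG is responsible, much of the flat signal should belong to excluded sequences that group with it in a tree.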